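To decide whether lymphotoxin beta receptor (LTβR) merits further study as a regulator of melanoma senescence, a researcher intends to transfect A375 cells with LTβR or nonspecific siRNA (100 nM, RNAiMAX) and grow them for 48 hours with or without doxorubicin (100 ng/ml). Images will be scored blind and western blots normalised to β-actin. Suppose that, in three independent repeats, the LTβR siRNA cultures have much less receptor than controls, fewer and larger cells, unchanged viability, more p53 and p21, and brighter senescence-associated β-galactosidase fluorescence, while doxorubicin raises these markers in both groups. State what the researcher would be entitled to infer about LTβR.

The inference depends on what separates the two cultures besides receptor abundance. Transfection itself can slow growth and induce p53, and 100 nM is a generous dose. However, the controls receive the same lipid and the same amount of RNA for the same time, so this stress should largely cancel. Unchanged viability also argues against toxicity as the reason for there being fewer cells.

Effects peculiar to the siRNA sequence do not cancel. The LTβR duplex could repress unrelated transcripts that the control leaves alone, and repeats would reproduce that error. At this concentration the possibility is appreciable, enough to prevent a definitive assignment of cause. It does not undo the case for further study, since the intended protein demonstrably falls and a coherent phenotype accompanies its loss.

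The remaining concern is whether that phenotype is senescence. Larger cells can give more β-galactosidase fluorescence simply by holding more lysosomes, and 48 hours cannot distinguish a lasting arrest from a pause. Size alone would not explain reduced cell numbers together with more p53 and p21 relative to actin, however. Doxorubicin moves the markers in the same direction, showing that the assays respond to a known inducer. Durability is therefore untested, but the early response is credible.

The researcher may infer that LTβR siRNA produces a senescence-like state with p53 and p21 accumulation in A375 cells, consistent with the receptor normally supporting proliferation and restraining senescence. LTβR therefore merits further study. The results do not yet establish permanent arrest, dependence on p53, synergy with doxorubicin or a general role in melanoma. The next steps are independent siRNAs at lower doses or rescue with an siRNA-resistant receptor, followed by a longer regrowth assay.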